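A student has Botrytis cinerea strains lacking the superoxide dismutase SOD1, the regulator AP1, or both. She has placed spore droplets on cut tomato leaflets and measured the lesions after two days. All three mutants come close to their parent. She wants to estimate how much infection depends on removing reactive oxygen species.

Write mean lesion area as L(s,h) = B(h) × f(s,h), where B is the parent's lesion area on host h and f is the fraction that strain s retains. Dividing by the parent cancels B, but f still depends on the host. Detached tomato can leave f near one for mutants that are clearly impaired elsewhere, and more leaflets only sharpen that same estimate.

She must therefore vary h, inoculating attached bean, Nicotiana benthamiana and Arabidopsis alongside tomato in three runs. She subtracts droplet area, divides by the parent's mean for each host and run, and fits strain + host + strain × host, accounting for run and plant. The interaction tests whether f varies. If it does, she reports each host separately.

If host oxidants cause the defect, weakening the burst should raise f. Comparing RBOHD activation-impaired Arabidopsis with normal plants gives R = f(impaired)/f(normal), which cancels any proportional benefit shared with the parent. A confidence interval above one supports preferential rescue.

Why tomato conceals defects remains untested. Comparing its attached and detached leaves would check the contribution of cutting.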